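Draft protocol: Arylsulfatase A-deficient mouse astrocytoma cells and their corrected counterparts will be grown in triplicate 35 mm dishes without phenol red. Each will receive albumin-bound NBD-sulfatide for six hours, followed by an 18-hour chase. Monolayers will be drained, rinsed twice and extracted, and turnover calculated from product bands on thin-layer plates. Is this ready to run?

Comments: The calculation concerns the whole culture, but only one compartment reaches the plate. Whenever a product and its precursor end up in different places, sampling one place distorts the apparent conversion. Bacteria engineered to make a fluorinated sugar phosphate can look inactive from their pellets because the product collects in the broth, possibly through damaged membranes.

Here the monolayer corresponds to the pellet. Labeled sulfatide products are largely exported, so draining would make the corrected cells seem barely corrected. Separately, albumin delivers only a quarter to a third as much as FuGENE HD, which probably complexes the anionic lipid as it does DNA. Revise before running:

1. Per dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium.
2. Load for six hours at 37 °C, wash, and chase for 18 hours.
3. Pass the chase medium over conditioned C18, wash with 4 mM HCl, and elute with chloroform/methanol (1:1).
4. Dry, redissolve, and quantify the products beside standards.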